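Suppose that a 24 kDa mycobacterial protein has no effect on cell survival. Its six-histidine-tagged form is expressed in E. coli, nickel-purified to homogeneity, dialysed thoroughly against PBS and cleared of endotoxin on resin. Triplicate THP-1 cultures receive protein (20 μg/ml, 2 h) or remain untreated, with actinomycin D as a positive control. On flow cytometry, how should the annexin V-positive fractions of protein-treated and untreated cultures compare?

Since the protein itself does not affect survival, any increase in annexin V binding would have to come from something added with it. Dialysis removes imidazole and free nickel, and endotoxin has been cleared, which leaves the tag to consider. Could six histidines trigger apoptosis? At 20 μg/ml, a 24 kDa protein is about 0.8 μM, so the tag contributes about 5 μM of histidine residues, against roughly 100 μM free histidine in RPMI medium. The tag is also short and mostly uncharged at culture pH, lacking the strongly cationic, amphipathic character of peptides that damage membranes. It offers no plausible route to killing cells at this concentration within two hours.

The protein-treated and untreated cultures should have essentially the same annexin V-positive fraction, typically a few per cent in healthy THP-1 cells, differing only by replicate scatter. Only the actinomycin D control, given sufficient exposure, should rise clearly above that background.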